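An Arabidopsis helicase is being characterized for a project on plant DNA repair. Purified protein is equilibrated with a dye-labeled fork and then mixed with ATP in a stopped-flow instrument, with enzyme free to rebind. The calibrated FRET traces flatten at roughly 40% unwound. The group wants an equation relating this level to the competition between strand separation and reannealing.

First repeat the measurement with enzyme preincubated in ATP and magnesium, starting with DNA and matching times and final concentrations.

To see why, let u and r be effective unwinding and reannealing constants. In a simplified model, dF/dt = u(1 − F) − rF², so the plateau P satisfies r/u = (1 − P)/P². But u can depend on what the enzyme met first, and DNA-first mixing can roughly halve P. Solving from one order could therefore blame reannealing for lost activity. This behavior is established for only one helicase, so compare both plateaus before interpreting yours.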